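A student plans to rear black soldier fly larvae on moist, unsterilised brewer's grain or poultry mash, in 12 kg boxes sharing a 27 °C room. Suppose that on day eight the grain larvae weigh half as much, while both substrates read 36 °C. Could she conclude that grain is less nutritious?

Weight accumulates over eight days, but conditions are sampled on only the last. A disturbance that peaks and recedes escapes such a design. In mice given a heart-damaging dose, for example, blood markers can return to normal before illness appears, probably because leakage subsides and they clear quickly.

Here the grain may have overheated and cooled while the mash warmed late, so she risks blaming nutrients for harm done by heat. Indigestible fibre could equally explain the small larvae.

Self-heating feeds can be more than 20 °C apart mid-trial and alike at harvest, so she must report both explanations as open. She should repeat the trial, measuring every box's core at least daily from setup. If the curves differ, she should rear each diet with and without cooling. A smaller weight gap under matched temperatures would implicate heat.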